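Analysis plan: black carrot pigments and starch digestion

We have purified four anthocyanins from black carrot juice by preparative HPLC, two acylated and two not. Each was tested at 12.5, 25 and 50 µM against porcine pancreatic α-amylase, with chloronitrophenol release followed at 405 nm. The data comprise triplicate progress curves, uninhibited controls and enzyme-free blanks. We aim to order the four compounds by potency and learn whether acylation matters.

No isolate will be classed as inactive on absorbance alone. Even HPLC-purified black carrot pigments can inflate apparent product release enough to conceal inhibition, and enzyme-free blanks leave this uncorrected. Findings vary between laboratories, so the analyst must check each isolate by single-injection isothermal titration calorimetry.

Pigments will equilibrate at assay pH for an hour. The cell will hold 1 mM substrate at 37 °C, with or without 100 µM isolate. We will inject enzyme once, to about 5 nM, and record baseline-corrected power P(t) until it returns to baseline. Integration gives cumulative heat Q(t) and total heat Qtot, which should resemble the control's. With starting substrate S0, we will plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). Lower curves indicate stronger inhibition.

Commercial cyanidin-3-glucoside will run under identical conditions. We will repeat at the plate concentrations to exclude a dose effect. If only calorimetry detects inhibition there, it will determine the ranking. We will assume no benefit from acylation, and will infer neither constants nor mechanism from a single concentration.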